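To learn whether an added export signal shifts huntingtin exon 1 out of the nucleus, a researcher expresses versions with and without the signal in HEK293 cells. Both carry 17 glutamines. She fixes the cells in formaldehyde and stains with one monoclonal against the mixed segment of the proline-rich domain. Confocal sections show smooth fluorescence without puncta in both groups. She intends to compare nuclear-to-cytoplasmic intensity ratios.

Start with how the image forms. Within the detector's linear range, intensity in a region is approximately

I = B + k × a × C,

where B is background, k is the detection gain, C is protein concentration, and a describes how readily the antibody binds its epitope there. For two regions in one image, k cancels:

(I₁ − B₁)/(I₂ − B₂) = (a₁/a₂) × (C₁/C₂).

The intensity ratio thus follows concentration when binding is similar in both places. That assumption can fail between an inclusion's rim and core, where one clone may draw a ring that another fills. Explaining or counting inclusions consequently calls for co-staining a second epitope.

Here the protein has only 17 glutamines and is diffuse throughout. There are no inclusions to create that difference, and mixed-segment antibodies label diffuse protein. The ordinary assumption that a₁ ≈ a₂ is reasonable.

She can proceed with her one antibody. She should subtract each compartment's background, measured in untransfected cells, divide mean nuclear intensity by mean cytoplasmic intensity, and compare constructs across independent transfections.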